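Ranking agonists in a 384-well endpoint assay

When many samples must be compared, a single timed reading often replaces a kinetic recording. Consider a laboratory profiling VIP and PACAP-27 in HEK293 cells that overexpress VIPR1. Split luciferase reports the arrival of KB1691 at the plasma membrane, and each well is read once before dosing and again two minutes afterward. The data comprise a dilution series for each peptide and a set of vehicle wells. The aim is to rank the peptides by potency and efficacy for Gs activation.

Curves fitted directly to these readings can mix two pathways. VIPR1 stimulates Gq/11 alongside Gs, and KB1691 responds to both. Because the Gq/11 signal at the plasma membrane is rapid and short-lived, an early endpoint is especially exposed. Vehicle subtraction leaves this contribution intact. Gs must therefore be measured while Gq/11 is inhibited, beginning with a kinetic run.

1. Roughly 24 hours after transfection, wash and detach the cells, then centrifuge at 500 × g for 3 minutes.
2. Take up the pellet in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂, 1.8 mM CaCl₂ and 5 µM coelenterazine-h.
3. **Treat half the suspension with 1 µM YM-254890, and maintain this inhibitor through the final reading.** Give the remainder matched DMSO at 0.1%.
4. Load a white plate, scaling the usual 100 µL down to suit the wells, and hold it at 37°C for 30 minutes.
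5. Measure baseline light every 30 seconds for 5 minutes.
6. Dose both sets with peptide or vehicle and follow them for 30 minutes.
7. Divide every reading by that well's baseline mean. Within each set, subtract the vehicle average from the peptide average to obtain ΔLum.
8. Inspect the paired time courses, select an endpoint, and fit Gs concentration-response curves to the inhibited values. ΔLum(DMSO) − ΔLum(inhibitor) estimates the Gq/11 share, subject to crosstalk.

Three controls test the separation. YM-254890 should remove any response left in Gαs/Gαolf double knockouts, leave Gαq/Gα11 double knockouts unaffected, and prevent recruitment of the Gq/11 sensor p63RhoGEF. A rise in cAMP does not demonstrate that KB1691 is specific.

Support for the method is limited to overexpressed receptors in HEK293 cells at high agonist concentrations. Retain both pretreatments across each dilution series to learn how much the correction matters at lower doses.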